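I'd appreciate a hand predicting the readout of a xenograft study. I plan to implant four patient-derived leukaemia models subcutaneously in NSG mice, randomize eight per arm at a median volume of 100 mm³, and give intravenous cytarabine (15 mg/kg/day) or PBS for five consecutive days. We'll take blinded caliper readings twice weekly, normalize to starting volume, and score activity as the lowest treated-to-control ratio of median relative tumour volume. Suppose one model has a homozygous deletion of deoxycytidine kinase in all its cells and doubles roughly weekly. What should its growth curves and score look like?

The obvious expectation is that this model will be resistant. Cytarabine is a prodrug, and deoxycytidine kinase performs the first phosphorylation on the way to active ara-CTP. With the gene deleted in every cell, there is essentially no activation and no sensitive subpopulation to kill.

Could growth under the skin change that verdict? Perfusion and stromal support differ from those in marrow, which could shift the size of the response in a sensitive model. To matter here, though, the site would have to bypass the missing enzyme. Better delivery only supplies more prodrug, and ara-CTP made in mouse cells is charged and largely trapped inside them. These leukaemia cells would resist treatment in either location.

The prediction of resistance therefore holds. Treated and PBS curves should overlap, reaching roughly 200 mm³ at day 7, 400 at day 14 and 800 at day 21, without regression or meaningful delay. The score should be near 1 (100%), probably a little below because you select the lowest of several noisy ratios, and cytarabine will be classed as inactive.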